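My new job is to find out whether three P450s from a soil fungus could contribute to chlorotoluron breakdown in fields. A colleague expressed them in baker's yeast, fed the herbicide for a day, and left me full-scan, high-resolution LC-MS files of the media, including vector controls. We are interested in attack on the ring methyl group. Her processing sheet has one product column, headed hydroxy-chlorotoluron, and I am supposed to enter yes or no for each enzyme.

I must search for the carboxylic acid as well as the alcohol. Hydroxylating that methyl makes a primary alcohol, and a day in yeast may take it further. Reductases will not necessarily protect it, because alcohol and aldehyde interconvert while the acid is a one-way exit. That single column could give a good enzyme a no.

Starting from protonated chlorotoluron at 213.079, I will extract 229.074 for the alcohol, 227.058 for the aldehyde and 243.053 for the acid. With pinoxaden and CYP81s I would bet on acid, but hydroxylated chlorotoluron can survive such incubations, and I know little about these fungal enzymes. Both remain candidates.

Even a small acid peak counts if it exceeds the vector control and its fragments fit. It would support methyl hydroxylation without telling me who did the later steps. Feeding the alcohol to control yeast would test whether the host can.

Any enzyme with no products gets a microsomal assay before I write no, since intact cells can conceal activity. If the assays conflict, I will equalize doses and measure uptake.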